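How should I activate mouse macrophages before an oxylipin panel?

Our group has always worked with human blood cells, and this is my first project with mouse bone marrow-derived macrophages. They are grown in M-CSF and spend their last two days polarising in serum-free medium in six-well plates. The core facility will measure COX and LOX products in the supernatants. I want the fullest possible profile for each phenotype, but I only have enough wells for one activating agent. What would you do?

Oxylipins are mostly made on demand. A stimulus releases fatty acids from membranes, enzymes oxidise them, and the instrument measures what has accumulated. Your profile therefore reflects the trigger as well as the enzymes present.

That matters when you change species. A23187 works well in human macrophages, but the familiar 15 minutes at 2.5 µM may draw little from your cells. I would use sterile-filtered Staphylococcus aureus-conditioned medium, which can bring out considerably more COX, 5-LOX, 12-LOX and 15-LOX products.

Get it ready-made if possible. Otherwise, a biosafety level 2 lab can shake a laboratory strain in brain heart infusion broth at 37 °C for 18 hours, centrifuge for 10 minutes at 3,400 × g, and pass the supernatant through a 0.22 µm filter. Potency may vary, so stay with one lot.

On the day, change each well to 1.5 mL PBS with 1 mM calcium chloride. **Add 15 µL of the filtrate, making 1% v/v, and leave it for 3 hours at 37 °C.** Every phenotype needs a vehicle well with 1% uninoculated broth. Incubate a cell-free well with filtrate too, to reveal background from the reagent.

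Pipette the supernatants into 3 mL ice-cold methanol spiked with deuterated standards. After more than 2 hours at −20 °C, they are ready for centrifugation, acidification and C18 extraction. Assess viability and protein in the cells left behind.

For each class, calculate induction as (stimulated amount/protein) ÷ (vehicle amount/protein). Compare mice within sex, as cells from females can produce several times more.

Not every lab sees the same benefit, and nobody should promise you a fold gain, especially as the two treatments also differ in length. Check the ratios on your first plate. If they sit near one or the cells die, titrate the amount and exposure time before continuing.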